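What must go right, beyond the event itself, before an assay reports it?

In some yeast DNA repair assays, a cell must rebuild a nutritional gene and then grow on selective plates. Certain mutants manage the repair but, for unknown reasons, not the growth. Sequencing reveals what the plates miss.

In foamy virus assays, an infected cell must often make the viral activator Tas before it lights up. Many do not, and an independently driven marker is needed to find them. In both fields, shortening the chain between event and signal recovers lost positives.

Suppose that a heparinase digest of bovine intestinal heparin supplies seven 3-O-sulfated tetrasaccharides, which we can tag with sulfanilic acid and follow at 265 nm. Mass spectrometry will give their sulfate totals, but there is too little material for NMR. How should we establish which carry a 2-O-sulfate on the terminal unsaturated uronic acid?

Locating a group by whether it prevents a reaction introduces another such chain, which can break elsewhere. The tempting reagent is Δ4,5-glycuronidase, which 2-O-sulfate blocks. A free 2-OH then matches repair or infection, and cleavage matches growth or light. Every unrelated failure adds a false sulfate.

Such failures are common among these tetrasaccharides, probably partly because the enzyme prefers a 6-O-sulfated neighbour, so resistance settles nothing. The shorter route is to remove the sulfate itself.

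Set aside untagged material. Dilute 100 µL of tagged digest threefold in 5 mM sodium phosphate, pH 7.0, and add 20 milliunits of Δ4,5 2-O-sulfatase. After 24 hours at room temperature, compare with untreated digest for depleted peaks and growing products, 79.96 Da lighter and differently retained. Confirm each in untagged material, where terminal 2-O-sulfation moves the maximum near 232 nm about 2 nm lower.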